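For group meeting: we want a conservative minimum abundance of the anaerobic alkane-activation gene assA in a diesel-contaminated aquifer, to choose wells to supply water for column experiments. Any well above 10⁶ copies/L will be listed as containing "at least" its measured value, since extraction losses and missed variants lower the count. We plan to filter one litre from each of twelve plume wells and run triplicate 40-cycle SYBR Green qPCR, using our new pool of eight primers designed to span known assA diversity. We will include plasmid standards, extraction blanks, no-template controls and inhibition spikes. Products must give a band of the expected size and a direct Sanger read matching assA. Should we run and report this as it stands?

"At least" holds only if nothing pushes the count up by more than the losses pull it down. Incomplete extraction and missed variants lower it, and the spikes cover inhibition. So I need to look for upward errors.

Contamination should show in the blanks. What about primer dimers? Assuming a 100 µL extract and 2 µL per reaction, the threshold is about 20,000 copies per reaction, probably a Cq in the low to middle twenties. Dimers arising that early should be obvious in the no-template controls.

But those controls contain no aquifer DNA, and neither do the plasmid standards. Eight new primers designed for breadth have many chances to misprime in a mixed community, and a diesel plume is likely to contain related glycyl-radical enzyme genes such as bssA. SYBR reports every double-stranded product, so all of that would be counted as assA.

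Do the band and Sanger read exclude this? A band of the right size can coexist with a smear or contain several products. A direct read shows the dominant sequence, while many different minor products blur into background, even if together they make up much of the DNA. Genuine assA diversity would also make mixed peaks easy to excuse. These checks establish that assA is present, but not what share of the fluorescence it supplies.

Could extraction losses cancel the excess? Perhaps, but neither is measured, so I can't claim a floor. Off-target signal could also vary between wells, lifting a poor one over 10⁶ copies/L and changing which water goes into the columns. Melt curves would help, but diverse assA products can themselves melt broadly. I need the composition of the product.

I'd run the sampling and qPCR, but not report the values as minima. Before choosing wells, I'd deep-sequence the whole product from each candidate, stopped near the end of exponential amplification and without excising the band, to estimate the share of DNA that is assA. I'd then choose wells where assA dominates and the count, discounted by that share, remains comfortably above the threshold, and list those values as qPCR estimates. If off-target products dominate, the primers need redesigning before the numbers can guide well selection.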